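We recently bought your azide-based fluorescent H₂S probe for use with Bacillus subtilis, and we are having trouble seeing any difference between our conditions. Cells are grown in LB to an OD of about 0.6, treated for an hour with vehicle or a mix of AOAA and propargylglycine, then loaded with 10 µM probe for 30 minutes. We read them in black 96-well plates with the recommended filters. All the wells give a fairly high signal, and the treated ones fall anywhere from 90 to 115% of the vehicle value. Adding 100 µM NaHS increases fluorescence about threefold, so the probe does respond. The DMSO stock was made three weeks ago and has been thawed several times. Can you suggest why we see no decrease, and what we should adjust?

The likeliest cause is background masking a small cellular signal. Your NaHS response shows that the probe works, but endogenous sulfide is far below 100 µM.

- LB fluoresces, so wash, load and read cells in buffer with glucose, keeping the inhibitors present and matching OD.
- Light and repeated thawing can degrade the probe, so prepare fresh, single-use aliquots and keep them dark.
- The inhibitors may not lower H₂S, since other routes remain active. AOAA might also offset the effect of propargylglycine by blocking cysteine synthase (CysK), which consumes sulfide, though this is uncertain in B. subtilis. Check with lead acetate paper above cultures given vehicle, each inhibitor alone and the mix.

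One plate containing LB alone, unstained cells, and old and fresh probe in buffer should locate the background. Include 1 to 25 µM NaHS to establish your detection limit. If washed cells barely exceed the blanks, add 0.5 mM cysteine to both groups or use headspace paper instead.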